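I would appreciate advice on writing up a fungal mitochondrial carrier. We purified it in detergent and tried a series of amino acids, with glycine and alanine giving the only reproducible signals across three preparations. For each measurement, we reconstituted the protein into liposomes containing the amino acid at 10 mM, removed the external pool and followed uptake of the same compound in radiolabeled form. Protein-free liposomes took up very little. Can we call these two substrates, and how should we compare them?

Go ahead and report both as substrates in your reconstituted system, and compare them by ordinary initial-rate kinetics.

This pair calls for extra caution when the evidence is a rise in melting temperature. At 10 mM, either can add roughly 0.5–1°C to a detergent-purified carrier regardless of its substrate, so such hits need checking on carriers that transport unrelated compounds. You measured movement of label into vesicles. Your conclusion does not rely on thermal stability, and you have no need to purify a set of comparison carriers. Some carriers do transport these amino acids, and uptake is the direct way to show it.

I would finish the work as follows.

1. Subtract the counts in protein-free liposomes from those in proteoliposomes at each time point. This removes passive entry and label that sticks to the lipid.
2. Convert the corrected counts to moles using each tracer's specific activity and your counting efficiency. Divide by the amount of reconstituted protein so that batches can be compared.
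3. Take the slope of the early, linear part of each time course as the initial rate. Later points increasingly reflect equilibration of the label.
4. Repeat over a range of external concentrations, holding the internal concentration at 10 mM and keeping pH and temperature constant. If the rates saturate, fit v = Vmax × [S] / (Km + [S]), where [S] is the external concentration.
5. Fit each preparation separately, then report the mean apparent Km and Vmax with their uncertainty. Compare the two amino acids by Vmax/Km within each preparation, since the fraction of active protein can vary between batches.

In the paper, state that the liposomes were preloaded, so the constants describe exchange conditions. List the other amino acids as showing no detectable uptake under those conditions. Which substrate matters most in the living fungus is a separate question for genetic or metabolic work.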